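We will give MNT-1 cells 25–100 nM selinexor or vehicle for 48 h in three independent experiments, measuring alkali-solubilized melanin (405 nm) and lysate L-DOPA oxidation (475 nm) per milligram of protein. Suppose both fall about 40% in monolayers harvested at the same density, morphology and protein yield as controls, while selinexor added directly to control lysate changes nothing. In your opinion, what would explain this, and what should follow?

The natural reading is that selinexor reduces pigment production by lowering the amount of active tyrosinase in the cells. Its lack of effect in control lysate argues against direct enzyme inhibition or interference with the assay.

Selinexor is an anticancer drug, so dying or arrested cells could in principle give lower readings. However, toxicity sufficient to remove 40% of the melanin and activity over 48 hours should leave fewer cells, altered morphology or less protein. All three match the controls, and both measurements are already expressed per milligram of protein. General toxicity is therefore a poor explanation.

Because selinexor blocks the nuclear exporter XPO1, a plausible route is altered regulation of MITF and its pigment genes. Next, measure MITF, TYR, TYRP1 and DCT transcripts and proteins to distinguish reduced transcription from increased protein loss, and test whether XPO1 knockdown reproduces the effect. Those experiments would identify the mechanism, while the result as described already supports suppression of melanogenesis through reduced cellular tyrosinase activity.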